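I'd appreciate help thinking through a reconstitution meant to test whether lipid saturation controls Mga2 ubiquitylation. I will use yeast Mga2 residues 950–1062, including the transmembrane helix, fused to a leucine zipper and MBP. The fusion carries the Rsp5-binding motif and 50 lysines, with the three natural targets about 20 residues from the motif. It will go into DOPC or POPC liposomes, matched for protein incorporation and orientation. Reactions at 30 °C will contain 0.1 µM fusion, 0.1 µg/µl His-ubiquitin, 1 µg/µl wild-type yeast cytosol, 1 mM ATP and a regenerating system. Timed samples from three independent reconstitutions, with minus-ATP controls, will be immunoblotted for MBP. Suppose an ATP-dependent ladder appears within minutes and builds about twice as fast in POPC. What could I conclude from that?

An MBP blot follows the fusion itself, so an ATP-dependent ladder with ubiquitin-sized steps is good evidence of its ubiquitylation. DOPC and POPC share a headgroup and are both fluid at 30 °C. With incorporation and orientation matched, the main difference is the replacement of one oleoyl chain with saturated palmitoyl, which tightens lipid packing.

One concern is that the fusion offers 50 lysines, so the ladder need not represent only the three natural targets. Rsp5 bound at its motif should favour nearby accessible lysines, although some modification of MBP is possible. This limits assignment of the sites but does little to undermine the comparison, because the same lysines are present in both preparations. Lipid-insensitive background modification would tend to shrink a twofold difference.

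Another concern is that cytosol contains deubiquitylases and proteasomes, making the ladder a balance of addition and removal. To explain the result, removal would have to be substantially faster on DOPC from the first minutes, despite identical cytosol and the same surface headgroup. That is less likely than a difference in ubiquitin addition, although removal will increasingly affect later samples. Early slopes of the modified fraction are therefore the appropriate comparison.

The result would support the conclusion that bilayer acyl-chain composition is sufficient to modulate ubiquitylation of this Mga2 fragment, with the more saturated membrane giving about twice the net rate. This fits sensing by the transmembrane helix and transmission to the Rsp5 target region, without a need for other added membrane proteins. It would not itself identify the ligase, the modified lysines or the conformational change. Binding-motif, triple-lysine and transmembrane sensor mutants would address those further claims.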